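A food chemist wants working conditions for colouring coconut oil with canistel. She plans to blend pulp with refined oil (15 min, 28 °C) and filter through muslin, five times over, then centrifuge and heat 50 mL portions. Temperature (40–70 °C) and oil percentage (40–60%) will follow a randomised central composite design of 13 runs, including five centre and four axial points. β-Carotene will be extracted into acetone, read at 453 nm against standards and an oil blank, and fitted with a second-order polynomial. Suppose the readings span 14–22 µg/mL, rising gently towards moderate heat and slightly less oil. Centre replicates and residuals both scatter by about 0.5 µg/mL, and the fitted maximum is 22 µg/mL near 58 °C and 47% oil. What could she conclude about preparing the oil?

Let's first see whether anything saturates. Oil dissolves very roughly 500–1,000 µg/mL of β-carotene, and we have 22, so a solubility ceiling isn't shaping this surface. Pigment supply is the likelier limit. Going from 60% to 40% oil raises the pulp-to-oil ratio from 0.67 to 1.5, ample for a 1.6-fold spread, while poorer mixing in thick paste can flatten the gain. Coconut oil melts around 24–26 °C, so it stays liquid during blending.

Could heat destroy pigment faster than we assume? At these temperatures, substantial loss in oil generally takes many hours to days, so brief heating should cost little. Since heating follows separation, we should read its gentle effect as a finishing effect, perhaps clarification, which tells us nothing about the best blending temperature.

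Now we set signal beside noise. The 8 µg/mL span is sixteen times the scatter, and residuals match the replicates, so the quadratic describes the data adequately. The summit is less sharply located. With that curvature, we'd estimate that the centre point, 55 °C and 50% oil, lies only roughly 0.5 µg/mL below it.

She can therefore adopt about 47% oil and heating near 58 °C as working conditions, expecting about 22 µg/mL, with little penalty for missing by a few degrees or percentage points. Because other canistel carotenoids also absorb at 453 nm, we'd report that as β-carotene equivalents, which suits her aim of colouring the oil.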